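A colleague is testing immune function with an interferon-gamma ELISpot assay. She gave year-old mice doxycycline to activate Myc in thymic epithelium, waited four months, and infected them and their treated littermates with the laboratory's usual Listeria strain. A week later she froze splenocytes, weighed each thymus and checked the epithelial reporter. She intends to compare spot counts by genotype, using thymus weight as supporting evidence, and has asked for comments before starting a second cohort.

The only measurement of thymus size was taken a week into infection. Infection shrinks the organ within days, so a low weight could mean either that it never regrew or that it regrew and collapsed. This matters because only around a third of induced mice can be expected to regrow, and the reporter looks the same in those that do not. Her genotype comparison is worth reporting, but it may show just a third of the effect in responders.

For the second cohort, she should induce at least triple the number of responders she needs. Using uninfected young, aged and induced mice, she should regress thymic cellularity on ultrasound volume, choose a cutoff and verify it in further animals. Every study mouse should then be scanned shortly before infection, and its group recorded.

Spot counts from enlarged transgenics can then be compared with those from unenlarged transgenics and treated littermates, with young mice as a reference. She should also check baseline health, since regrowth is not randomized, and report her own response fraction, since the expected one is poorly established.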